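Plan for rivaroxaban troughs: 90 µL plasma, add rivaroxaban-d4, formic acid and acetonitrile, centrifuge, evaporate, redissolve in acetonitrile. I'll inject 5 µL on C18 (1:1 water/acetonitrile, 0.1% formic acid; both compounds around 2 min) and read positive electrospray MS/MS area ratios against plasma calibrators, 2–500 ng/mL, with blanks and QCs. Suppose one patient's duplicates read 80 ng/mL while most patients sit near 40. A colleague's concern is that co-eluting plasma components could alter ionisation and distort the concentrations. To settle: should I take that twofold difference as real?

In electrospray, compounds leaving the column together compete for charge and for space at the droplet surface. Acetonitrile precipitation removes most protein but leaves salts and phospholipids, so the raw rivaroxaban signal can be suppressed or enhanced, and by different amounts in different patients.

The method handles this by measuring a ratio. Rivaroxaban-d4 is chemically almost identical to the drug, goes in before extraction and reaches the source at essentially the same time. If a patient's plasma halves the drug signal, it also roughly halves the d4 signal, and the ratio stays put. Losses during precipitation, evaporation and redissolving cancel in the same way. The plasma calibrators also account for effects common to plasma in general.

For ionisation to turn a true 40 ng/mL into 80, something in this patient's sample would have to change the response of the drug twofold relative to that of its labelled twin. Deuterium can shift retention slightly, but with four deuteriums and both peaks at around 2 minutes, they should overlap almost completely. Any remaining mismatch would probably be a few percent, perhaps 10–15% as a generous rough allowance, against an observed difference of 100%.

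Agreement between duplicates does not itself exclude a matrix effect, since both contain the same plasma, but it does make a one-off pipetting or injection error unlikely. Both concentrations are also well inside the calibrated range, at 20 and 40 times the lowest calibrator, so noise and detector saturation are not plausible explanations.

With clean blanks and passing QCs, take the difference as real. This patient's sample contains about twice as much rivaroxaban as the typical trough sample, and the ionisation concern calls for no change to the method.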